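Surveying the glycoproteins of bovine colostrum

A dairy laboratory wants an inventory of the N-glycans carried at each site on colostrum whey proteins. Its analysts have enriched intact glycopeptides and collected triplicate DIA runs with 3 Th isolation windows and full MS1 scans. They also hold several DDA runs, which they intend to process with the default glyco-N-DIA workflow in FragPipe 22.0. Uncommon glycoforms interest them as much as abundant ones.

Build the inventory by searching the DIA spectra directly with an engine, such as Byonic, that derives precursor mass and charge from MS1. The intended workflow omits glycans without UniMod identifiers when writing its library, and neither additional runs nor a larger glycan list changes that rule. Losses can approach half. DIA-Umpire offers roughly a quarter of the direct search's depth, while MSFragger reading DIA as DDA finds almost nothing. These expectations rest on limited plasma evidence, so check retention in colostrum by dividing unique peptide-glycan pairs exported by those identified.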